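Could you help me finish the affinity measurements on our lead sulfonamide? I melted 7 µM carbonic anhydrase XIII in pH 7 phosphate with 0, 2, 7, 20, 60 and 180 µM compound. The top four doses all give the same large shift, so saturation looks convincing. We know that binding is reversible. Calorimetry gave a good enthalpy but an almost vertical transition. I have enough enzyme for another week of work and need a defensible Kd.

Those four identical shifts need attention, because equilibrium predicts continued stabilization. Picomolar compounds can level off at one equivalent, possibly from slow release, and fitting everything could overstate Kd around tenfold or more.

1. Quantify active enzyme, then add closely spaced doses between 3.5 and 14 µM.

2. Most importantly, pin the curve to the ligand-free Tm and the earliest saturated dose, and only plot the rest. Use Lt = (Ku − 1)[Kd + Pt/(2Ku)], where Lt and Pt are total ligand and enzyme. Ku is the unfolding constant at Tm, calculated from the enzyme's unfolding enthalpy and heat capacity change. Extrapolate Kd to your reporting temperature with your binding enthalpy.

3. Weaken binding by repeating at pH 5, with unfolding parameters measured there.

4. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs is your sulfonamide's pKa and pKz that of zinc-bound water. Consider the result unconfirmed if these intrinsic values differ by more than about twofold.

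5. Redo calorimetry near pH 10, aiming for nanomolar binding. This fitting approach has only narrow support, so an independent measurement matters.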